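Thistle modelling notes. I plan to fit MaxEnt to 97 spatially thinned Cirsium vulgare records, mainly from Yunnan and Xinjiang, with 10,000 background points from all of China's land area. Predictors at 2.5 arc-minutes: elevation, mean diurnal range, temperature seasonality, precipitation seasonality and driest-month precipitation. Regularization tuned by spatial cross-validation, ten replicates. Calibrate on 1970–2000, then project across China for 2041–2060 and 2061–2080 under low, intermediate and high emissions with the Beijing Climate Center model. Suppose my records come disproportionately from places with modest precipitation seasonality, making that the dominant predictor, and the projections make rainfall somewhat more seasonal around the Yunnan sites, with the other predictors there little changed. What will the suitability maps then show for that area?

I start with what MaxEnt relies on. It works best for a species that has had time to occupy its suitable habitat, sampled representatively, and projected into conditions resembling those used for training. Do my thistle data meet those needs well enough to predict the map?

Extrapolation is my first concern, because beyond the training range the response depends on clamping or on an unsupported curve. But my background covers all of China, from the comparatively even rainfall of the southeast and northern Xinjiang to strongly seasonal parts of the north and the Tibetan Plateau. Somewhat greater seasonality in Yunnan should still fall within that range, and the other predictors barely move. Novel conditions would need a much larger shift, so I don't expect them to drive the result. An environmental similarity map would readily confirm this.

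My second concern is that a spreading weed recorded mainly in two regions may not have filled its climatic niche, and collecting effort may be uneven. Thinning doesn't fully remove that bias. The apparent preference for modest seasonality could therefore partly reflect where the plant has arrived or been sought. That limits how literally I take the biology, but it doesn't reverse what the fitted model will do. It has learned that records become scarcer, relative to background, as seasonality rises above modest values. Monsoonal Yunnan is unlikely to sit on the low side of that optimum, so added seasonality should move its sites down the curve, with nothing else changing enough to compensate.

I therefore expect the maps to show lower suitability around the Yunnan sites, with highly suitable patches shrinking and marginal cells dropping into lower classes. The decline will be greatest in whichever scenario and period raises seasonality most, which need not be the highest emissions case. I would report it as a decline in modelled suitability, without claiming that established populations will disappear.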